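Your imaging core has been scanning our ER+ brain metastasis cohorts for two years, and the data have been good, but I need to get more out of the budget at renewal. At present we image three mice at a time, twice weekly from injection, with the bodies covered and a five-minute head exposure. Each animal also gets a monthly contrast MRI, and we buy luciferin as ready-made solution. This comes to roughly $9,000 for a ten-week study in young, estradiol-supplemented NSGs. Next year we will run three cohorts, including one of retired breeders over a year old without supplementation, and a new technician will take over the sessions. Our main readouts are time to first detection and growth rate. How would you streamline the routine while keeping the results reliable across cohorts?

The best savings are in MRI, luciferin and mice per scan. I'd replace monthly MRI for everyone with one late scan in three or four animals per group, plus ex vivo brain imaging and histology for all. Keep serial MRI only where you need individual lesion volumes.

Buy potassium luciferin powder in one lot for the year. Dissolve it at 15 mg/mL in calcium- and magnesium-free DPBS, filter it and freeze single-use aliquots in the dark at -80°C. Give 150 mg/kg by current weight, since retired breeders are heavier. Image five mice at once with dividers, and use auto-exposure capped at five minutes, reporting photons per second from a fixed region. Keep covering the bodies, but add a brief uncovered view to catch disease elsewhere.

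I'd cut frequency more cautiously, because it sets the precision of first detection. Keep a day-zero injection check, scan twice weekly through the window when signal usually appears, then go weekly. You can test this for free by dropping alternate scans from your existing data and seeing whether the conclusions change. Define detection identically throughout, such as two consecutive scans above background plus three standard deviations, and keep the full exposure until then.

The retired breeders may develop brain disease more slowly, so keep them on twice-weekly scans until detection and reserve money for follow-up beyond ten weeks and for losing roughly a third to age. Quantify their body signal at every session and set humane endpoints for systemic disease. Some ER+ lines grow widely in aged mice without estradiol, which could remove animals before your brain readout. These mice differ from your young ones in age, parity and estradiol, so you can't attribute a difference to any one of these. If that comparison matters, spend some savings on a concurrent young, unsupplemented group.

Before the handover, have the technician run two or three sessions alongside the current operator, comparing old and new settings and luciferin. If the wider field loses faint lesions, keep three mice per scan until detection. Run a luciferin time course in each cohort to fix the imaging delay, and repeat any sudden signal drop the next day, as it usually means a missed injection.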